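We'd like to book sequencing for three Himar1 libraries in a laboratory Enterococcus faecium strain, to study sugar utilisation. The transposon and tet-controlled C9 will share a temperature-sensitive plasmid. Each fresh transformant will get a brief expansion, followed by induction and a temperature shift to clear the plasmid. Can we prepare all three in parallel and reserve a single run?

Your schedule depends on cells tolerating a repressed enzyme until it is needed. Repression seldom reaches zero, and a small toll on each generation can become a large loss over prolonged growth. That is probably why C9 lines can vanish during serial passage in Chlamydia, where we would suggest the milder E137K enzyme with promoter and riboswitch control before booking anything.

You, however, need only brief expansion on a temperature-sensitive plasmid in E. faecium. Under those conditions, C9 can deliver tens of thousands of unique insertions, and tet control suffices. Restricting it further could cost you insertions.

Keep C9, use your full induction, and prepare the three libraries together. We'll reserve one run, index the samples separately and report unique transposon-chromosome junctions for each library.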